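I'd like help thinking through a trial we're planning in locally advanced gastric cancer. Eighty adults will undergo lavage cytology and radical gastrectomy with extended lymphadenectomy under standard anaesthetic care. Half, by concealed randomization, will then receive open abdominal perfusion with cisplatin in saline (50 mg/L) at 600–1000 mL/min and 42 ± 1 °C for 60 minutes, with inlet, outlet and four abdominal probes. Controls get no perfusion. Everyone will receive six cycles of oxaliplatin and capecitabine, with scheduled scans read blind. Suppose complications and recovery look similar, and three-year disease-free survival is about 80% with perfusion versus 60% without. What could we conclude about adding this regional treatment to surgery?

An hour at 42 °C does transfer heat into the circulation, so core temperature typically rises, roughly to 38–39 °C. Dangerous blood or brain heating would require that rise to go unchecked, but anaesthetists routinely monitor core temperature and adjust warming, fluids and cooling, while your probes track the perfusate. Such mild, brief systemic warming is an implausible explanation for fewer recurrences, and similar recovery argues against important harm. It doesn't change the interpretation.

With concealed randomization, the same surgery and chemotherapy, and blinded scans, your result would support adding heated cisplatin perfusion to improve three-year disease-free survival, without an evident increase in complications. That conclusion applies to the procedure as a whole, including drug, heat and washing.

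The size of the benefit would be imprecise. About 32 versus 24 of 40 patients is a 20-point gain, with a rough 95% interval from zero to 40 points, so significance is borderline and would depend on the time-to-event analysis. It would be a promising result that justifies a larger confirmatory trial.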